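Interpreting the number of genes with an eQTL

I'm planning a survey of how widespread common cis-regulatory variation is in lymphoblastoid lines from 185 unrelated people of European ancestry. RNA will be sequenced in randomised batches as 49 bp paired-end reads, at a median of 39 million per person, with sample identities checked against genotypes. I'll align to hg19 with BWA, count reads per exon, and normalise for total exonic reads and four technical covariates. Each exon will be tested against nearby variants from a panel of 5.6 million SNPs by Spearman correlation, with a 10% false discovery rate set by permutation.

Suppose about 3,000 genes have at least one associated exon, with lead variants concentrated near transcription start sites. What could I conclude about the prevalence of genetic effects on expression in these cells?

This method detects an eQTL when exon read counts track genotype. Because reads are aligned to one reference, those carrying another allele sometimes fail to map, which could imitate lower expression. To explain much of your result, though, that loss would have to noticeably change total exon counts in many hundreds of genes. BWA tolerates the single mismatch that most SNPs produce, and only reads overlapping a variant are exposed. Serious losses are largely confined to indels, clustered variants and repetitive sequence, so they should account for a small minority of hits. Lead variants concentrated near transcription start sites also fit true regulation.

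You could conclude that common cis-acting variation affects expression of thousands of genes in these cells. If the 10% false discovery rate applies at gene level, roughly 2,700 associations should exceed chance, around a fifth of perhaps 12,000–15,000 expressed genes. Some will reflect exon usage rather than overall abundance. The true prevalence is probably higher, since 185 people give limited power for weak effects and rarer alleles.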